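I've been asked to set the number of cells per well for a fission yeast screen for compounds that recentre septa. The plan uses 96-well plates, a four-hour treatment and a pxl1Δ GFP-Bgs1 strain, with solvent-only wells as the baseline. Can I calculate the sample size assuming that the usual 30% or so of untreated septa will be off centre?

I'd be borrowing a number from cells with a native protein for cells with a fusion. An appendage can change a protein's behaviour, much as a FLAG tag can stop an enzyme from cyclising a peptide, possibly through its charge. If tagged Bgs1 lowers my baseline, I'll have less defect to correct, count too few cells and miss hits.

And GFP-Bgs1 does partly suppress pxl1Δ sliding and septation defects, so this strain understates what losing Pxl1 does. I'll first stain wild type and mutant, tagged and untagged, with Calcofluor White, and count septa displaced by over 10% of cell length. Then I'll screen the untagged mutant, calculating cell numbers from its measured baseline and variation between replicates.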